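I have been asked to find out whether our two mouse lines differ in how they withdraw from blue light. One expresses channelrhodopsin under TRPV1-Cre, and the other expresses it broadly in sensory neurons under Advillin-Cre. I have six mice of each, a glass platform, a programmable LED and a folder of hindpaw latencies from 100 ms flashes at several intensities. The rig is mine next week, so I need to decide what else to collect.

Every stimulus in that folder switches on abruptly. That synchronizes afferent firing and can make different lines look alike, however many intensities I add. Gradual light might let touch fibers inhibit nociceptive signaling, though that explanation is untested and the evidence for ramps comes from one laboratory.

I will therefore test both waveforms. With the LED mounted and the spot fixed, I will program I(t) = Imax × t/15, with t in seconds, piloting Imax so that the faster line withdraws at roughly 1–2 s. Each mouse gets at least seven ramps, counterbalanced with pulses, at least two minutes apart. The light ends at withdrawal.

A mouse that alternates between prompt and late responses could have an ordinary median, so I need each animal's coefficient of variation (SD/mean) too. I will compare both with the mouse as the unit, and plot cumulative latencies for each waveform, censoring nonresponses at 15 s.

Before believing late responses, I should confirm on video that the paw stayed lit. Opsin-negative littermates will get full ramps to exclude heating.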